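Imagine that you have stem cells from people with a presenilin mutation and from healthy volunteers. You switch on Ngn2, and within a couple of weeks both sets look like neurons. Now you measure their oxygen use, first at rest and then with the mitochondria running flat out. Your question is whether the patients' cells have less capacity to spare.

What you fed them can decide your answer. Ordinary B-27 contains antioxidants that probably shelter mutant neurons, so their reserve can look normal. From day 5, grow both genotypes in B-27 minus antioxidants, and make that your main comparison of maximal over basal respiration. Then be patient. With miR-9/9* and miR-124 added, the loss can show by day 12, but with Ngn2 alone you may wait until day 20. Measure on both days. Not every lab sees this, so test it yourself with complete B-27 wells alongside.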